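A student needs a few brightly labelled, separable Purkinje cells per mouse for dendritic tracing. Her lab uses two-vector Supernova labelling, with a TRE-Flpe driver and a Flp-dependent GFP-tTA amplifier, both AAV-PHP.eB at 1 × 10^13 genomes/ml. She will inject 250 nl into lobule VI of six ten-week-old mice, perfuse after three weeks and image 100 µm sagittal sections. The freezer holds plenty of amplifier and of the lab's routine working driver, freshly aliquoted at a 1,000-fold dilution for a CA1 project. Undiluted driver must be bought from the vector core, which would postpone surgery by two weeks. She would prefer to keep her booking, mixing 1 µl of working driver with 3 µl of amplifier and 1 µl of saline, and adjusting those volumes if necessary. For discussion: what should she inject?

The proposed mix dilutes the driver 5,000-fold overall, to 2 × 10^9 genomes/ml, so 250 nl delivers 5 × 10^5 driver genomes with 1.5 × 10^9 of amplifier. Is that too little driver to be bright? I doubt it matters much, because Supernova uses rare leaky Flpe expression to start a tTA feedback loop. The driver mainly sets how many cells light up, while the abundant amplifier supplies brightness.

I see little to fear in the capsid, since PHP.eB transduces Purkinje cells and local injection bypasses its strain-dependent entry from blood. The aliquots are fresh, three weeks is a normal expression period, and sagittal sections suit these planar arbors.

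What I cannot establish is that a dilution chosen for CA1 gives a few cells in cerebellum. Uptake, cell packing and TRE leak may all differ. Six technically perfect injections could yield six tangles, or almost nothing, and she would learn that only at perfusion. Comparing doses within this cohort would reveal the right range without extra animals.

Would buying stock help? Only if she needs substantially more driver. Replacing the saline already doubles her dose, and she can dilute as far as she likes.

Her freedom therefore runs almost entirely in one direction. With 3 µl of amplifier and 2 µl of working driver, the richest mix is 1:1,500, so any series she makes would guard against tangles and leave empty sections uncovered. Ready uptake does not close that gap, since an infected cell stays dark until enough Flpe leaks to start the loop. Waiting costs two weeks, whereas an empty cohort costs three weeks and six mice, and she would still have to order the stock.

This makes a wider range prudent, but it does not tell me where the right dose lies. Only experiment could show that, and the limited evidence so far suggests that Purkinje cells need tens to hundreds of times more driver than CA1, with sparse labelling at about 1:30. Even her richest mix falls fiftyfold short of that.

I would give up the booking and order undiluted driver. She should mix 3 µl of amplifier, 1 µl of saline and 1 µl of tenfold diluted driver, and inject 250 nl into two mice. Two more should get about three times that driver concentration and two about a third of it, because the figure is only a starting point for her stocks. She can then adopt whichever mix leaves a few isolated arbors.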